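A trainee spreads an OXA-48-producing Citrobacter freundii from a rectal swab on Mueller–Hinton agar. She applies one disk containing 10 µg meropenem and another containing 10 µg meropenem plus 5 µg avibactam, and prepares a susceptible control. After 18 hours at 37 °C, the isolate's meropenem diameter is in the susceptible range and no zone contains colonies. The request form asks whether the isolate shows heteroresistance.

Question 1. What can she conclude, and what should she do next?

Answer. The result is undetermined, because surviving cells may not yet have built visible colonies. She should record the diameters for susceptibility reporting, take photographs and reincubate all the plates until hour 40. Stopping now could turn a positive isolate into a false negative.

Question 2. A colleague objects that meropenem deteriorates in warm agar. Should that stop her?

Answer. No, because she can check that explanation. If the susceptible control's zone stays clear for 40 hours, deterioration alone is unlikely to explain new colonies. If it does not, she repeats the run. Growth near meropenem with none near the combination further suggests that an avibactam-sensitive enzyme is involved.

Question 3. How should she score the final plate?

Answer. Even a few discrete C. freundii colonies within the meropenem zone make it "positive at 40 hours". An empty zone is "screen-negative at 40 hours", which cannot exclude very rare survivors. The best duration is unsettled, so a firm answer needs population analysis profiling and prompt comparison of colony and parent minimum inhibitory concentrations.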